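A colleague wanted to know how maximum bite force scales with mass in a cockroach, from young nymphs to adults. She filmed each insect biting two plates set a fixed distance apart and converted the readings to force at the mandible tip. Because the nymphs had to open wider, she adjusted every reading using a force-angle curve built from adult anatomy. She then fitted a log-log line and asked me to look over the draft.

The adult curve is being applied to nymphs, which assumes that force peaks at the same angle throughout growth. If nymphs peak at wider angles, they may have bitten closer to their optimum than the adults did. Boosting their readings would then lower an exponent that should have risen.

I recommended collecting bites at several plate spacings in each size class. She should build each class's curve from its own muscle and lever anatomy, fitting the angle of optimal fibre length by nonlinear least squares. Regressing that angle on mass will show whether a common optimum is defensible.

Next, she should scale each curve to a maximum of one, divide every tip force by the curve's value f at the filmed angle, and refit. The exponent will change by minus the slope of log f against log mass.

Evidence for a shifting optimum comes from a single ant species, so she must establish the direction in cockroaches. The trend should survive dropping sparse classes, and corrected residuals should be unrelated to angle.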